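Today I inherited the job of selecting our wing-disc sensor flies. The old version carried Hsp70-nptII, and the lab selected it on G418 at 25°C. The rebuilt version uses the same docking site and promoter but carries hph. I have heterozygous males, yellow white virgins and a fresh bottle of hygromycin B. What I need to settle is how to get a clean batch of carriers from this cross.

I cannot simply swap drugs. Basal Hsp70 expression that handles G418 may leave hph carriers dying, and reducing hygromycin could let non-carriers through. I will give 30 minutes at 37°C, starting 24 hours after setup and repeating on days 3, 5 and 7. Since the hph evidence comes from one site, I will test heated and unheated dose series on both the cross and non-carriers. I want the lowest dose leaving no non-carriers and about half the cross's yield on vehicle with matching heat treatment, with PCR confirming the survivors.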